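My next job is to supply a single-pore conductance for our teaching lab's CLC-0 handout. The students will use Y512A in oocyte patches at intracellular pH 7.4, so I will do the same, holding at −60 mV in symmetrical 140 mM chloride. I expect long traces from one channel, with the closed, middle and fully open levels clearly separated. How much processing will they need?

Y512A has frequent extra closures of both pores, and the brief ones can be mistaken for fast gating. If the handout needed fast-gate open probability or rates, I would favor C212S and drop zero-current events over 50 ms as a practical fix.

It only needs conductance, though. That comes from the distance between resolved levels, which stays the same however long the channel is shut. I will keep the traces whole, measure the step between adjacent levels and, since the current reverses at 0 mV, divide its magnitude by 60 mV.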